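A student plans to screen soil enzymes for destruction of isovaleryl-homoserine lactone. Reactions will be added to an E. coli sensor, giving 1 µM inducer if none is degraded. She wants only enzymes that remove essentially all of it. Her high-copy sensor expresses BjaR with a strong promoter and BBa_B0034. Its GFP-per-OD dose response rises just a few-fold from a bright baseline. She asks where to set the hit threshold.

**1. Should she set it from the existing curve?**

Not yet, because any cutoff inherits that narrow window. BjaR is probably so abundant that it activates without ligand and also depresses induced fluorescence. Translating it at least a hundredfold less can darken true hits and brighten inactive wells. More replicates would not widen the window.

**2. What should she build first?**

She should confirm that deleting bjaR removes the background, and otherwise investigate the reporter promoter or readthrough. She should then give bjaR the BBa_B0033 ribosome-binding site, nominally 1% strength, with and without an inefficient start codon, leaving GFP unchanged. After titrating both alongside the parent, she should choose the best ratio of 1 µM signal to baseline, with baseline measurably above autofluorescence. The gain needs checking in her strain.

**3. How does she then place the threshold?**

EC50 will probably rise, so she should verify that EC50 × 19^(1/h) ≤ 1 µM, where h is the Hill coefficient. She can then read the cutoff from the new curve at the highest acceptable residual concentration and check it against control scatter.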